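An EZH2 variant that gives less histone methylation than empty vector looks, at a glance, like an inhibitor. It may simply be inactive. Knockout cells given empty vector keep some methylation, possibly supplied by a related enzyme that added EZH2 displaces, so the zero is set too high.

In microscopy, a membrane anchor recruits an enzyme that destroys a lipid, to see whether a protein falls off. Nobody knows why, but the anchor alone can lower that protein's membrane signal, leaving less to release. The two cases share no known mechanism, but both controls have already moved in the direction under test.

Exercise.

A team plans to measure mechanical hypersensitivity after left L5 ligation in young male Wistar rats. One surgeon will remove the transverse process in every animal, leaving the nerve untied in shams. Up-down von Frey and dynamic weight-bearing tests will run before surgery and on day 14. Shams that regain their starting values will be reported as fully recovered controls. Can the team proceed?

Solution. No group escapes intervention, so any lasting effect of the common procedure gets counted as normal. The sham stands where empty vector and the anchor stood. The team could label sore animals healthy and underestimate how far ligated rats are from health.

Unlike those cases, another control group alone won't suffice, because the tests also miss something. Two weeks on, shams can show normal thresholds and weight bearing yet exaggerated reactions to painful forces in the operated-side paw. This isn't seen in every laboratory and needs checking.

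The team should add both age-matched naive rats and graded testing. At each session, apply filaments up to about 100 g, five times each, scoring from 0 (no response) to 4 (licking or biting). Calculate the area above a score of 1.2, between the preoperative threshold and the strongest force, and subtract its preoperative value. Claim recovery only if the confidence interval for sham minus naive excludes a meaningful excess, judged from naive test-retest variability.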